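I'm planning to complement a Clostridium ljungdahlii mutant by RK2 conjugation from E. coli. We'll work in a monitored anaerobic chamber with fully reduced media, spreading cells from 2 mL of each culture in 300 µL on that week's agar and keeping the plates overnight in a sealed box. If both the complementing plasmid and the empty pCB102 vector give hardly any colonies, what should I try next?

Oxygen usually gets the blame, but your monitored chamber and reduced media make it an unlikely culprit.

I would look at whether the cells ever settle firmly against one another. Transfer by contact tends to fare badly in a puddle, probably because nothing keeps donor and recipient side by side. Recent agar, a generous volume and a closed box all help that puddle last, while your small cultures offer few chances to begin with. You might decide that the mutant cannot accept plasmids when it has hardly had the opportunity.

Make the next attempt dry and crowded, as plate moisture strongly affects these matings. Set aside some plates now to age for two weeks, and make them anaerobic before use. Collect 40 mL of each partner into roughly 100 µL altogether, spread it, and leave it out of the box to dry completely over 12–20 hours at 37 °C. I can't say how much your mutant will gain, so put equal portions of one mixture on fresh and aged plates, in triplicate, and compare transconjugants per recipient.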